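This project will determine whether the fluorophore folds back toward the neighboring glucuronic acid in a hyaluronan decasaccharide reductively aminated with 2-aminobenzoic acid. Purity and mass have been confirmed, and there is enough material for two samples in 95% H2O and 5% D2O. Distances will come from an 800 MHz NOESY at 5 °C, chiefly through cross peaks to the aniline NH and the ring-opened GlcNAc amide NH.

We will first titrate from pH 6 to 10 at 5 °C, adding extra 1D spectra above 8.5, and select the pH that best preserves the weaker linker NH. Our provisional choice is 9.4, which derives from one shorter oligomer and needs this check. Stopping near 8, as generic exchange rates advise, risks losing aniline contacts to protect an amide that should remain observable above 9. We will extend the structure to neutral solution only if proton and carbon shifts at the selected pH differ negligibly from those at pH 6.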